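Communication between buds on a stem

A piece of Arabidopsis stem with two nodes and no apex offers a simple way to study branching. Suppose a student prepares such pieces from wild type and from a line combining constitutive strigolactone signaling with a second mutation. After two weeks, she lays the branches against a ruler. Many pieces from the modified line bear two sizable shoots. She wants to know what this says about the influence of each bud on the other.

The conventional summary is the relative growth index, RGI = longer shoot length / sum of both lengths. Values near 1 indicate dominance, and it is tempting to read values near 0.5 as weak competition. However, the formula contains no information about timing. If a dominant shoot ceases growth and the inhibited bud then elongates, RGI can fall through most of its range. When this happens often, a strongly competing genotype acquires a low mean.

The student must therefore repeat the experiment, measuring every day. For each piece, she should plot one bud's length against the other's and join the points chronologically. A line that travels up the diagonal indicates simultaneous growth and supports weak competition. A line that remains near an axis indicates dominance. One that leaves an axis abruptly to approach the diagonal indicates sequential growth, consistent with inhibition and later release. She should compare the proportions of these patterns before interpreting any mean.

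Sequential growth is known in some lines of this kind, but its wider frequency and the cause of arrest are unknown. Where the plots show no handover, final RGI remains a useful measure.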